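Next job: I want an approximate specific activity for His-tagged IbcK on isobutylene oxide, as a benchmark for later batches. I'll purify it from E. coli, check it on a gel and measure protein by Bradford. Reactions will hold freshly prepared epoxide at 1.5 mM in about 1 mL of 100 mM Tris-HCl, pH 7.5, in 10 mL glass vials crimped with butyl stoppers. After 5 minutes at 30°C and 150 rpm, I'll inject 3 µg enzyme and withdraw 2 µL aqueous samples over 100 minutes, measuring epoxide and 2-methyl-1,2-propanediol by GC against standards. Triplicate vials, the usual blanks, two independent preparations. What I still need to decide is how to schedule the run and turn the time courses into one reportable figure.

Each vial contains 1.5 µmol of epoxide and 0.003 mg of enzyme. An activity of 1 µmol/min/mg would therefore convert 20% in 100 minutes, whereas 10 µmol/min/mg would convert that much in 10 minutes. Sampling needs to be densest early until the rate is known.

Chemical loss could be mistaken for catalysis, but this epoxide hydrolyses over days near neutral pH, and Tris is a hindered amine that is mostly protonated at pH 7.5. Together these should remove at most a few percent during the run, which the enzyme-free blank measures. Volatility is similarly manageable. With a rough air-to-water partition ratio of 0.01, the 9 mL headspace holds about a tenth of the epoxide, largely equilibrated during preincubation. That reservoir slightly masks aqueous depletion, while stopper uptake adds to it. Neither produces diol, so diol formation is the better basis for the rate.

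Withdrawn samples still contain enzyme, so waiting in a GC queue would extend their reaction time. Injecting each immediately avoids this, and the GC cycle then sets the schedule. Removing 2 µL at a time has a negligible effect on volume.

A practical plan is to run one pilot vial, then stagger the triplicates and blanks so that each can be sampled just before enzyme addition and at about 5, 10, 20, 30, 45, 60 and 100 minutes, as the GC cycle allows. Aim for four or five points within the first 20% or so of conversion, reducing the enzyme if that phase is too brief. Fit diol concentration against time over this linear portion and subtract the blank slope. The net slope in mM/min, multiplied by 1 mL and divided by 0.003 mg, gives µmol/min/mg, so 0.015 mM/min corresponds to 5 U/mg. Average the triplicates within each preparation, then report the mean of the two preparations with both values, specifying nominal 1.5 mM substrate, pH 7.5, 30°C and Bradford protein.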